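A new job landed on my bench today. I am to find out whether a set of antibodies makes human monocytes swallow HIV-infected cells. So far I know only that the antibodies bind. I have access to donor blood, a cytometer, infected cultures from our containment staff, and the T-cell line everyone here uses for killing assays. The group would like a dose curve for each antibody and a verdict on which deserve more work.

My first thought is to borrow the line, which is CEM-NKr. But what does the monocyte physically have to do? A killer cell only needs to touch its target, while my monocytes must get all the way around theirs. CEM cells are the larger of the two, and that is probably why they can go uneaten however well the antibody binds. I could draw a set of flat curves and blame perfectly good antibodies. Success with coated beads would not reassure me either, because beads are tiny.

So I will start with primary CD4+ T cells, which are small enough. I do not need them all infected, as 10–40% p24-positive among live cells will do.

I will purify them by negative selection, give them 48 hours with phytohemagglutinin, and use them on day three or four after infection. On the day, I will put 30,000 in each well with antibody for 30 minutes at 37°C, spanning 0.05–1 µg/mL. I need matched irrelevant antibodies and antibody-free wells too. Then I add 90,000 dyed monocytes and wait three hours, since there may be little to see before two. For any IgA, the effectors must have CD89, so I cannot casually substitute THP-1 cells.

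Afterward I wash, stain surface CD3, fix, permeabilize and stain p24. The antibody-free wells set my p24 gate. For each dose, I take the percentage of dyed monocytes that are p24-positive and subtract the same figure for the irrelevant antibody. Surface CD3 on those events would warn me that T cells are merely stuck outside. A few images will help me tell whole cells from debris or virions.

I should not treat the size story as settled, because the evidence is slim and reports from other groups conflict. When I pilot doses and times, I will run the line next to the primary cells and see for myself.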